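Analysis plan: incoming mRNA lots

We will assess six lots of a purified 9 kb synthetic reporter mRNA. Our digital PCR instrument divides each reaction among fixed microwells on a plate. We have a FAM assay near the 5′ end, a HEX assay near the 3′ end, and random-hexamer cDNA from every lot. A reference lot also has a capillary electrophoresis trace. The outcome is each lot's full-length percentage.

A quick count from the existing cDNA could make good lots look degraded. Hexamers copy one RNA into separate pieces, which scatter among microwells just as they would among droplets.

We will therefore load RNA and use one-step chemistry, so that both ends enter a well together before reverse transcription. For purified RNA this long, that approach can come close to electrophoresis in droplets.

1. We will dilute until fewer than 20% of wells are positive.
2. We will calculate λ5 = −ln(FAM-negative fraction), λ3 = −ln(HEX-negative fraction) and λany = −ln(double-negative fraction).
3. Linked copies per well will be λ5 + λ3 − λany, which discounts chance co-occupancy.
4. We will divide this by λ3 and report the share of 3′-bearing molecules spanning both assays.

One-step reactions can also miss a region and undercount intact RNA. Results differ between laboratories for unknown reasons, and performance in droplets does not guarantee performance on our plates. We will run the reference lot first and resolve any substantial disagreement with its trace before grading the others.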